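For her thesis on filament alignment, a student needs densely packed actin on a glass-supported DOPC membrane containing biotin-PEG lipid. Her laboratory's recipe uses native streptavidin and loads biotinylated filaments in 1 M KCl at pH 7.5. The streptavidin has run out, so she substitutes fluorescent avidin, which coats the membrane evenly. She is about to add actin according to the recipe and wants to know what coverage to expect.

**1. Both proteins bind biotin tightly, so will the recipe transfer?**

It will probably give a nearly empty surface. Affinity counts only once filaments arrive at the linker. Native streptavidin and actin are both negative, so the recipe's salt helps by reducing repulsion. Avidin is positive, and the same salt takes away the attraction that would bring actin down.

**2. How should she proceed with avidin?**

She should equilibrate the chamber in 50 mM KCl and supply 10–100 nM actin in successive ten-minute incubations. Once the density is steady, she should rinse with five to ten volumes of that buffer and look for immobile lines in TIRF. To keep the original buffer, she would need neutravidin or more native streptavidin.

**3. What remains uncertain if she gets good coverage?**

Some filaments might be held by charge alone. She should load unbiotinylated actin in parallel and adopt neutravidin if much of it survives rinsing. The evidence behind these salt choices is mostly visual and concerns the two extremes, so she must also measure retention in her final imaging buffer.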